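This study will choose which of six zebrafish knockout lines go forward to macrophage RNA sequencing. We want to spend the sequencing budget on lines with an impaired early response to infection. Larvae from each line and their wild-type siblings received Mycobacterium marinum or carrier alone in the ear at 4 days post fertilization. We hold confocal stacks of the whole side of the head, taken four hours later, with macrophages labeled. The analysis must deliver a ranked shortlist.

Lines will be ranked on macrophages in and around the otic vesicle. At the age used, recruited cells tend to collect outside its wall, so the interior count suited to 3-day larvae would understate the response. A line with a real defect could then resemble its siblings and be dropped from sequencing.

Before any knockout is scored, we will plot macrophage density against distance from the wall for infected and carrier-injected wild types. The distance at which the profiles converge will define one outer boundary for all lines.

Each larva's score will be its interior count plus its surrounding count, with both components retained. Within each genotype, we will subtract the mean carrier score from the mean infected score to allow for resident and wound-attracted cells. Lines will be ordered by their shortfall in this net value relative to siblings, with confidence intervals.

Because reduced entry has only been described qualitatively, no correction factor can rescue interior counts. We will repeat the ranking with the boundary moved modestly inward and outward and flag unstable positions. Shortlisting will not imply an infection-specific defect, which would require total macrophage counts, an unrelated attractant and a tail wound assay.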